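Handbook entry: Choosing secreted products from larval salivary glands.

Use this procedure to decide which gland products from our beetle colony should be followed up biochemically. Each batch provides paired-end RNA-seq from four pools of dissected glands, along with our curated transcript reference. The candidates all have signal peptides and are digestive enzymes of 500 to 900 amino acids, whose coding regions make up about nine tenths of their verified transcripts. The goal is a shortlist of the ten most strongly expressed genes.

The usual approach is to rank by whole-transcript TPM, whose weakness is that it credits reads to a gene wherever in the transcript they land. For a short secreted peptide, a long and deeply covered 3′ untranslated region can swamp a small coding region and push a minor product up the table. Such genes are better ranked on coding-sequence depth.

Our candidates are large enzymes with transcripts that are almost entirely coding. They lack the long untranslated stretch behind that distortion, so use ordinary TPM as follows.

1. Review RNA integrity and read quality for every pool, and trim adapters where needed. A damaged sample can differ from the others for reasons unrelated to expression.
2. Quantify against the entire curated reference. Offering the software only the candidates encourages it to misassign reads from related genes, and it changes the total against which they are scaled.
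3. Use the reported TPM. This is each transcript's estimated count divided by its effective length, rescaled so that all values sum to one million. The length correction matters because longer transcripts yield more fragments per molecule.
4. Combine isoforms into gene totals, and merge any paralogues that the reads cannot distinguish. Digestive enzymes often belong to closely related families, in which the split between members may be unreliable.
5. Order the candidates by their mean over the four pools, and record the range. This shows whether neighbouring ranks differ by more than the variation between dissections.
6. Shortlist the first ten, noting any near ties and the reference version. These records allow the next batch to be compared fairly with this one.
7. Confirm the shortlisted products in saliva by proteomics or activity assays. RNA abundance does not reveal how efficiently an enzyme is translated or secreted, or how long it survives.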